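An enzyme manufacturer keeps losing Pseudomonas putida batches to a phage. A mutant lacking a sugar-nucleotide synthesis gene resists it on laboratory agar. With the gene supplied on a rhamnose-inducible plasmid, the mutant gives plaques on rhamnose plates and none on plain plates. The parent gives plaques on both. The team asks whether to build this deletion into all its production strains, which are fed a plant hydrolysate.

The inducer is a sugar, and the deleted gene acts in sugar metabolism. Adding rhamnose therefore changed both expression and nutrition, and the two explanations lead to different decisions. If the gene restored infection, the deletion explains the resistance. If rhamnose alone did, the gene's role is unconfirmed, and resistance could fail in a sugary feed.

To separate them, hold the sugar constant and remove the gene. Titer the phage on the parent, the empty-vector mutant and the complemented mutant, with and without rhamnose. Calculate efficiency of plating as test-strain titer divided by parent titer on the same medium.

The empty-vector mutant on rhamnose gives the baseline, and only a gain above it belongs to the gene. If both mutant strains become equally sensitive, repeat with the native promoter. Neither a pathway map nor a low polysaccharide yield supplies this baseline, since routes can be unknown and a little receptor may suffice.

Sugar rescue is untested in this strain. Before committing, also challenge the plain mutant on the actual hydrolysate and its component sugars, including galactose.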